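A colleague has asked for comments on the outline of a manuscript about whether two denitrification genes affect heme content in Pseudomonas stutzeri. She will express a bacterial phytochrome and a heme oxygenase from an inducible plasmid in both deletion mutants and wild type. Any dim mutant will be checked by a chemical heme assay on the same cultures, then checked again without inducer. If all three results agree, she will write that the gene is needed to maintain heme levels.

I would request one more arm before supporting that claim. Every proposed sample contains an enzyme that destroys heme, including the uninduced samples, where promoter leak supplies it. The chemistry can therefore verify the readout only for cells carrying the sensor.

All three checks can agree while pointing the wrong way. With a heme oxygenase sensor, P. aeruginosa ΔphuUV has a real heme deficit relative to wild type, with or without inducer. Without the sensor it has an excess. These denitrification mutants need not behave likewise, but the outline gives no way to tell.

Please grow wild type and both mutants with empty vector, in parallel with the induced and uninduced sensor cultures. Use about four biological replicates and a common medium, heme supply and harvest time. Apply one chemical assay to everything, normalize to biomass, and report mutant divided by wild type for each condition. Test both deletions, since agreement for one does not vouch for the other.

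My recommendation is to claim a heme deficit only for a mutant that shows it with empty vector.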